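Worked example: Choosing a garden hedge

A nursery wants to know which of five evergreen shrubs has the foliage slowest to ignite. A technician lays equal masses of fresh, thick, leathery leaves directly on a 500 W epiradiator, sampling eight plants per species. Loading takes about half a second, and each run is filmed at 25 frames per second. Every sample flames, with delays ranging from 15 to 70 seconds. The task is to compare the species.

Rejecting these measurements because the leaves touched the disc would waste sound data. Contact causes trouble when fine fuels, such as grass blades, ignite about as quickly as they are placed. Delays then collapse towards zero, and the heating must be reduced by lifting samples onto mesh about 1 cm above the disc.

Here the shortest delay is 15 seconds, which is thirty times the loading time and spans 375 frames. The delays are well resolved, so direct contact is suitable and the ordinary analysis can proceed.

Plot the delays by species, treating each plant as one replicate. Fit a one-way analysis of variance and inspect the residuals, taking logarithms if the spread grows with the mean. Report species means with confidence intervals, and use Tukey's procedure for pairwise comparisons, because an overall difference does not establish a complete ranking.

State the heater power and sample position alongside the results. The conclusions apply to leaves at their moisture on collection, and the behaviour of an entire hedge would require whole-plant burns.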